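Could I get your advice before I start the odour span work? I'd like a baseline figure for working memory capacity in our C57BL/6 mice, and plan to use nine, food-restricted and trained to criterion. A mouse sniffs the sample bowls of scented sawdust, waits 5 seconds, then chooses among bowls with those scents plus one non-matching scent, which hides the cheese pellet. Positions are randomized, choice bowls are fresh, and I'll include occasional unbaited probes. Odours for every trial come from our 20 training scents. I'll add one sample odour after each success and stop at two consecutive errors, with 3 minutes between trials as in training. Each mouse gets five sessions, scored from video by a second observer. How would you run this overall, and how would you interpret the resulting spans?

The obvious reading is that the longest list a mouse handles correctly estimates how many odours it can keep track of. Fresh bowls remove its own scent marks, random positions remove spatial strategies, and unbaited probes check that it isn't smelling the cheese.

What gives me pause is having only 20 scents. They will recur within a session, so the non-matching one could seem familiar from an earlier trial and shorten the span. For that to dominate, though, mice would have to confuse odours sniffed seconds ago with ones met at least three minutes ago. Longer lists narrow that gap somewhat, but these animals will have reached criterion with the same scents and interval, so they have practised exactly that distinction. I'd expect a few extra errors and would keep the design.

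I'd hold body weight and testing time steady, count the first dig as the choice, and define span beforehand as the largest sample set answered correctly. Guessing succeeds one time in n + 1 with n samples, so an occasional lucky step is possible, but long runs are unlikely. Average each mouse's five sessions, then report the mean and confidence interval across the nine mice, along with probe accuracy and observer agreement.

With probe performance matching baited trials, the straightforward reading holds: those spans are a sound baseline for olfactory working memory capacity in your mice on this task.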